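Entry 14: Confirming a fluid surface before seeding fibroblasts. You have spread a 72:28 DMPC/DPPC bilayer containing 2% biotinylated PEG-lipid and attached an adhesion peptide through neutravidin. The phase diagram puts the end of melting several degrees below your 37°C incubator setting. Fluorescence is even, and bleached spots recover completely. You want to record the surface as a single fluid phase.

This close to melting, neutravidin binding can apparently create gel nanodomains that bare-lipid diagrams miss. They are optically unresolved, and anchors diffuse around them, so recovery stays complete.

Take 3 µm atomic force microscopy scans at 37°C before and an hour after adding neutravidin. Also compare diffusion with equally coated pure DMPC at 37°C. New patches and reproducibly slower diffusion suggest domains. Gel identity is inferred, so check whether warming reversibly removes them. Until then, report connected fluid that may contain nanodomains. For a single phase, increase DMPC until well past where diffusion levels off.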